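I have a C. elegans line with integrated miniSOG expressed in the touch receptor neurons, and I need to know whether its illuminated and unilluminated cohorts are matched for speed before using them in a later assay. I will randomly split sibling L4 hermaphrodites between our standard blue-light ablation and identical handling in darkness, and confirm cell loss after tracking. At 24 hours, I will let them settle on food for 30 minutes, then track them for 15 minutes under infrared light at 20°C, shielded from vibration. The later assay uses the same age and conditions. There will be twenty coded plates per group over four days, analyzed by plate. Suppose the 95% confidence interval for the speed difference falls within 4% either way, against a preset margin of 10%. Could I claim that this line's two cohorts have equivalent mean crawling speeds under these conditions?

Failing to find a significant difference would not establish a match, but your interval says more than that. If it lies within 4% either way, it excludes differences approaching the 10% margin you set beforehand. Its precision is also credible, because you are analyzing plates and so are not counting worms that share a lawn as independent. Random allocation of siblings, coded plates and repetition over four days leave little room for selection or one unusual session to manufacture the agreement.

There are real reasons why the cohorts might have differed. Losing touch receptor neurons can make worms less active, and blue light can provoke escape responses or cause stress apart from the ablation. You measure a day later, however, and any lasting effect on speed is included in the comparison. Two effects could even cancel, which would matter if you were claiming that these neurons have no role in locomotion. For a claim that the two cohorts move at the same mean speed, the net result is the one you need, so an illuminated group lacking miniSOG is unnecessary.

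Could the measurement conceal a difference that appears later? A failed ablation would make the groups trivially alike, but you confirm cell loss, and doing so after tracking keeps that handling out of the speed data. Settling time, infrared illumination and vibration shielding limit stimuli to which the groups might respond differently. Worms move slowly on food, and a gap might emerge off food or after a tap, but your later assay uses the same age and conditions. Both cohorts also carry the same integrated transgene, so any burden from the insertion is shared.

Given that interval, yes, you could claim with good confidence that this line's illuminated and unilluminated cohorts have equivalent mean crawling speeds, within your 10% margin, on food at 20°C and 24 hours after treatment. I would give the interval alongside that statement and take the cohorts into the later assay without adding anything to the design.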